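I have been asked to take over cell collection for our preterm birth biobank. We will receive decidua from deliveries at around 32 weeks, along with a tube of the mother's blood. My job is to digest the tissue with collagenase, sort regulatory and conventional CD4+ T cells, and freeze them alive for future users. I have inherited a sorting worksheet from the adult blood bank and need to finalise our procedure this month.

Whatever I leave out now will be missing for every future user. The worksheet calls Tregs CD25-high CD127-low, but in term decidua some Tregs express CD127, and low CD26 appears to identify them better. Support for that is thin, other labs report mixed results, and our tissue is from earlier in gestation. I will have to validate it before banking anything.

First, I will stain for viability, CD3, CD4, CD25, CD26 and CD127, and plot CD25 against CD26 within live CD4+ T cells. My candidate Treg gate will be CD25-high CD26-low, with any amount of CD127 allowed.

Second, I will draw a generous CD25-low/intermediate conventional gate, with some space below the Tregs. I expect it to be mostly CD26-positive. I may record PD-1 and TIGIT, but neither they nor CD127 will exclude anything. PD-1 rises on both lineages in decidua, and the PD-1-high cells without FOXP3 are probably conventional effectors. Without them, I would be banking an unrepresentatively quiet comparator.

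Third, the mother's blood keeps its usual gates, which are CD25-high CD127-low for Tregs and CD25-low CD127-positive for conventional cells.

Fourth, I will surface-stain a spare portion of the same digest, fix it and stain for FOXP3 and Helios. I will overlay the double-positive cells on the CD25/CD26 and CD25/CD127 plots. For each candidate gate, purity is the double-positive count inside it divided by its total count. Recovery is that same double-positive count divided by all double-positive CD4+ cells. I will choose boundaries from both values over several donors, since purity cannot tell me what I threw away.

Finally, I will repeat the intracellular stain on a sample of both sorted fractions. I should be prepared for something like a fifth of the Treg fraction not to be double-positive. The vials will be labelled as Treg-enriched, with their measured purity and a note that suppression is untested.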